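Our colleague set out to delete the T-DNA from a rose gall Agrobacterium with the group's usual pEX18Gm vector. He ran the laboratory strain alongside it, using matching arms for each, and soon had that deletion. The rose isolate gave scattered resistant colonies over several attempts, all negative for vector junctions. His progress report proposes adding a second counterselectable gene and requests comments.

Counterselection acts after integration, and nothing shows that this isolate ever integrated the vector. He needs a donor that stays long enough to recombine.

I recommend a pVS1 replicon bearing sacB and eforRed, whose arms enclose an FRT-bounded cassette of spectinomycin resistance and sfGFP. Transformants should spend a night in broth without selection before going onto M9 containing spectinomycin and 10% sucrose. Survival alone proves little, so he should keep only green colonies without red, check replacement using primers beyond both arms, and apply Flp. Success in this isolate remains to be tested.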